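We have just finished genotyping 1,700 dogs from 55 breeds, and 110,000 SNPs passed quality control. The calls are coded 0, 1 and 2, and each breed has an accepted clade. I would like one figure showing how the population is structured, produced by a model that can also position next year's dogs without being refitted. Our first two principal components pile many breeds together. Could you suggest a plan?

Train a contrastive encoder on pairs of views made chiefly by flipping alleles. Merely hiding markers feels safer, but can roughly quadruple clade errors on unseen dogs, even with very heavy hiding. The untested explanation is that exact surviving calls act as fingerprints.

1. Give every view in every batch its own flipping and masking probabilities, each uniform between 0 and 0.99. Keep that ceiling although it is biologically unrealistic.
2. Flip selected markers: 0 and 2 become 1, while 1 becomes 0 or 2 equally often.
3. Then mask, and one-hot encode with missing as a fourth state.
4. Pass views through two convolutional and three dense layers onto a unit sphere in three dimensions.
5. Center anchor a, positive p and each other dog n on (a+p+2n)/4, and divide by the largest length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over negatives.
6. Draw an equal-area map.

Support across architectures is lacking, so compare masking, flipping and both over several seeds. Score held-out clades by three nearest training neighbors, treating one-point gaps as unresolved.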